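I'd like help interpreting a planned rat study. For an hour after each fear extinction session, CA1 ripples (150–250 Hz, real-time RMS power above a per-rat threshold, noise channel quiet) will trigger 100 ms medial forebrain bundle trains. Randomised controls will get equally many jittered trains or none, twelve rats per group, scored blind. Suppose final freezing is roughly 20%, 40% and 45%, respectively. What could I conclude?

The most informative comparison is ripple-triggered against jittered stimulation. Both groups receive the same number of rewarding trains, so a general effect of reward or arousal should appear in both. Jittered stimulation leaves freezing close to the unstimulated level, 40% against 45%, whereas ripple-triggered stimulation halves it.

Could the stimulation just be training the rats to move? Ripples occur mainly during immobility and sleep, so any accidental reinforcement of behaviour should favour staying still, which is opposite to your result. Triggering on chewing or movement artefacts could change that argument, but the noise channel guards against it. Randomisation and blind scoring cover the main remaining sources of bias.

Precision depends on the spread between animals. If the standard deviation were roughly 15 percentage points, twelve rats per group would give a 95% interval of about 13 points either side of each difference. The 20-point effect would be convincing, while the 5-point gap between controls would be unresolved. Test the triggered and jittered groups directly, with the rat as the unit.

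A plausible mechanism is that reward signals arriving during hippocampal reactivation strengthen the extinction memory or make the reactivated context less aversive, although this design does not distinguish those possibilities.

Provided the spread is of that order, you could conclude that medial forebrain bundle stimulation after extinction sessions reduces later freezing, and that the benefit depends on its timing relative to CA1 ripples.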